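On a quick reading, I'd have blamed the imported enzymes when E. coli K-12 attaches foreign sugar chains poorly to a carrier protein. The host makes no O-antigen chains of its own, so it seems innocent. But its remaining O-antigen genes can interfere, by an unsettled mechanism, and deleting them can greatly improve attachment.

What I take from this is that an introduced gene's apparent performance partly belongs to its host. That bears on my next job.

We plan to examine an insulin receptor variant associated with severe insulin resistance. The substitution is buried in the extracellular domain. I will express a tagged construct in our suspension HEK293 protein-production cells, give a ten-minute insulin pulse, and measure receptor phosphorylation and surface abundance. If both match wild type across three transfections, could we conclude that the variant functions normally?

I would be assigning to the receptor what might belong to the cells. My production line stands where K-12 does, although its resident machinery might flatter the introduced protein. There is slender evidence that HEK293 EBNA does so for another receptor, BMPR2, giving a defective variant normal signalling and surface expression, perhaps by folding it better. For my receptor this is only a suspicion, but I could wrongly exonerate the variant.

I could conclude only that it works in these production cells. Unlike the bacterial case, there is no known gene block to delete, and removing endogenous receptors wouldn't undo generous folding. I'll repeat the matched assay in liver-derived and muscle cells, with benign, pathogenic and empty-vector controls in each, and call the variant normal only if it passes in both.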